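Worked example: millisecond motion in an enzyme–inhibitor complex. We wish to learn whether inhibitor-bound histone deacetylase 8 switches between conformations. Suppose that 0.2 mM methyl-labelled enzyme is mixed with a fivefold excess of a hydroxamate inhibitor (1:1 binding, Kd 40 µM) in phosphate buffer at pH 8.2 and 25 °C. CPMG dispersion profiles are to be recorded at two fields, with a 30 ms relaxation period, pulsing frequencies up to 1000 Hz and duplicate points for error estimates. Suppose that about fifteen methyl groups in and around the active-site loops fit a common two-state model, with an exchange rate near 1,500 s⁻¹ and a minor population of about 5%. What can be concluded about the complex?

These data do not establish that the complex switches conformation. Inhibitor dissociation and rebinding alone could account for them.

CPMG dispersion detects exchange between states with different chemical shifts, and free enzyme qualifies as such a state. A fivefold excess sounds saturating, but occupancy depends on the free inhibitor concentration relative to Kd. With 1.0 mM inhibitor and about 0.19 mM bound, 0.81 mM remains free. The unbound fraction of enzyme is then

Kd/(Kd + [I]) = 40/(40 + 810) ≈ 4.7%.

This is essentially the fitted minor population. The rate also fits. For binding, kex = kon[I] + koff, so the observed values imply a koff of about 70 s⁻¹ and a kon of about 2 × 10⁶ M⁻¹ s⁻¹, both ordinary for a small inhibitor. Methyl groups around the active site are also the ones most likely to shift when it empties. Two fields and duplicate points improve the fit but cannot identify the minor state.

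To distinguish the explanations, repeat the measurement at a higher inhibitor concentration. At 2 mM, simple binding predicts that the minor population will fall to about 2% and kex will rise to roughly 3,300 s⁻¹, whereas motion within the complex should leave both nearly unchanged. The fitted shift differences should also be compared with those between free and bound enzyme. Agreement would identify the minor state as free enzyme, which is at present the most likely assignment.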